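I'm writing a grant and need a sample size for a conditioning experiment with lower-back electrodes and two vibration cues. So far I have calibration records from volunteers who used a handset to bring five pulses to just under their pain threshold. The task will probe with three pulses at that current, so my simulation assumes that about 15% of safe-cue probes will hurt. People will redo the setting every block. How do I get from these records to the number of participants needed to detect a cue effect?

A current that people set for themselves can hurt considerably more when a computer delivers it among painful trials. Your records therefore cannot supply the baseline. Despite the lower target and shorter train, it could be nearer three quarters than 15%, because a small upward shift carries many ratings across threshold. Settle the stimulus before calculating power.

1. Anchor ratings at −50 for nothing felt, 0 for pain threshold and +50 for the worst pain imaginable.
2. Match calibration to the task, adding a neutral vibration. Ask for −5 or lower with five 0.5 ms pulses separated by 5 ms gaps.
3. Keep that current, giving seven pulses as the painful stimulus, one as the non-painful stimulus and no more than three as the probe.
4. Above all, run a pilot in which probes arrive automatically and unpredictably among conditioning trials. Average the two cues' proportions of positive ratings, aiming for roughly 50%.
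5. If you overshoot, try a two-pulse probe or ask for −10. These are untried options, so rerun the pilot, and extend the seven-pulse train if it no longer hurts.
6. Keep recalibrating between blocks, with one probe for both cues, but do not budget on that removing the bias. Tabulate current, mean rating and percentage painful by block. Growing currents look like habituation, yet if ratings grow too, people are probably overcorrecting.
7. Simulate from the final pilot's baseline and variability, using each person's difference between cues as the outcome. Choose the smallest difference worth detecting, and increase the simulated sample until you reach your desired power. Include a high-baseline scenario, in which a cue effect may still be detectable.

Ask for pilot funding explicitly. Support for this correction is narrow, coming mainly from healthy young women, and the roles of control, predictability and sensitization have not been separated. It may not transfer to patients, automated staircases or different pulse timings.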